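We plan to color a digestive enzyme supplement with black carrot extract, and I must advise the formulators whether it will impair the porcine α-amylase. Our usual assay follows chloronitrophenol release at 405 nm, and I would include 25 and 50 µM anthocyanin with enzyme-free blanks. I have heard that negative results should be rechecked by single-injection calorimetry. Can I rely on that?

Yes, for the conditions you test. Without it you could clear an inhibitor, since black carrot extract can match or exceed the control's optical rate at your doses, even after blanking, yet inhibit by calorimetry at 100 µM. Optical interference is the chief suspect, although the methods also use different enzyme and pigment concentrations.

Verify the colorant's anthocyanin content. Load the calorimeter with about 1 mM substrate at 37 °C, making separate runs with no pigment, with colorant at 100 µM anthocyanin, and with 100 µM cyanidin-3-glucoside, all at one pH. Inject amylase once, to about 5 nM, and follow the power back to baseline. Lower initial power and a longer reaction show inhibition.

Labs do not all get the same results, so also read 0–35 µM chloronitrophenol standards with and without your working dose of colorant, at matched pH. If the slopes differ, recalculating with the colorant's slope might help, but cannot clear it.

Base your advice on the heat traces, and if they show inhibition, test the formulation's own proportions before approving the colorant.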